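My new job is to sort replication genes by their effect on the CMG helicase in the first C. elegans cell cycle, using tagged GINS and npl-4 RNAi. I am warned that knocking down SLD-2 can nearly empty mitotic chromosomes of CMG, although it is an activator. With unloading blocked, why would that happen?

I can't say which explanation is right. Maybe helicases that never start are less stable, or maybe fewer get fully built. What I can rely on is that SLD-2 works after GINS and CDC-45 arrive, so an empty mitotic chromosome doesn't prove an assembly role.

I'll watch each embryo from meiosis II onwards. Where GINS shows up but is gone by mitosis, I'll attempt early S phase scoring. If it stays on chromosomes that are slow to loosen, I'll pencil in activation, then test for bound CDC-45 and reduced EdU.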